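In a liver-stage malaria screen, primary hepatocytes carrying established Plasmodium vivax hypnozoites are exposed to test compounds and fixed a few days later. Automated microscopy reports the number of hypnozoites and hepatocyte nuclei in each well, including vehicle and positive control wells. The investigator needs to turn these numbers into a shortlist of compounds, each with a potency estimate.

The microscope counts damaged parasites until they are cleared. If a well starts with N₀ hypnozoites, a fraction d is damaged, and a fraction c of those is cleared, the count is roughly N₀(1 − dc).

Reading counts as survival assumes that c stays high. However, clearance appears to need healthy hepatocytes. Raising the dose first increases d, then injures the host and lowers c. Counts fall and rebound, so a selective compound can look inactive at 10 µM. The procedure follows from this.

1. Aim for 40–50 hypnozoites per vehicle well, use 200 nM nigericin as the positive control, and count nuclei everywhere. Calculate inhibition as 100 × (vehicle − test)/(vehicle − positive control).
2. Screen at 10 µM, adding a lower dose if possible. Advance nontoxic compounds above about 75% inhibition.
3. Most importantly, retest every compound causing roughly 20% or greater nuclei loss, even if its parasite count has not fallen. When capacity is short, try 1 and 0.1 µM first. Most will be nonselective.
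4. Confirm with about twelve threefold dilutions from 50 µM, in duplicate. Remeasure toxicity, which single wells often miss and HepG2 cells predict poorly.
5. Find CC20, the concentration causing 20% nuclei loss, or report a bound. Fit a sigmoid without points showing both toxicity and rebound, since they distort the plateau and EC50. Keep them on the plot.
6. Require reproducible inhibition without nuclei loss. Even 15–20% loss can accompany nonspecific parasite reductions, and a threefold ratio between toxicity and parasite EC50s is insufficient alone.

Slow clearance also keeps c low in healthy cultures, so read suspected slow compounds, such as primaquine, at days 12–20.

The rebound comes from one platform, and its mechanism and typical size are unsettled. Check that yours coincides with host damage. Otherwise, investigate precipitation, dispensing and segmentation.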